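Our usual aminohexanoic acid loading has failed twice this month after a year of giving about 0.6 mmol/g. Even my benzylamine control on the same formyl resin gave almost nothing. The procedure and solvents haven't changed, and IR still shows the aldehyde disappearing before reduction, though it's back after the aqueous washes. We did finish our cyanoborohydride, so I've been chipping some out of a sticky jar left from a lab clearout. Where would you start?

Start by replacing that cyanoborohydride. It is very hygroscopic, and a sticky jar has taken up water and may have lost much of its activity. Your IR fits: the imine forms, isn't reduced, and hydrolyses back to aldehyde in the washes. The benzylamine failure also points to a shared reagent.

1. Buy or borrow a dry, free-flowing bottle. Run your benzylamine control on two 25 mg portions of resin, one with each reductant. After aqueous washing, the aldehyde band should stay absent with the fresh material and return with the old.

2. If that happens, go back to your usual aminohexanoic acid procedure and confirm about 0.6 mmol/g on a small portion. Don't compensate with extra old reagent, since you know neither its strength nor its contaminants.

3. If you can't get any soon, try five to ten equivalents of sodium triacetoxyborohydride overnight in dichloroethane or DMF with 1% acetic acid. Form the imine as usual, then rinse with dry solvent first, because methanol and water consume this reductant. Sodium borohydride in THF and ethanol also works on a preformed imine once the acid is washed out, but it permanently reduces any leftover aldehyde.

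4. If fresh cyanoborohydride also fails, check the acidity during reduction. A drop on damp pH paper should read roughly 5 to 6, since the imine needs protonating to be reduced efficiently. Remake the solvent mixture if it's off.

Keep the two failed batches. The returning aldehyde suggests that their sites are intact, so if the band is comparable to that of unused resin, wash and dry them, then repeat both imine formation and reduction.

Stop chipping at the old jar, as damp cyanoborohydride can release hydrogen cyanide, particularly with acid. Keep it in the hood, away from acids, until it can go as cyanide-containing waste. Split the new bottle into small, tightly capped vials in a desiccator so that the main supply stays dry.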